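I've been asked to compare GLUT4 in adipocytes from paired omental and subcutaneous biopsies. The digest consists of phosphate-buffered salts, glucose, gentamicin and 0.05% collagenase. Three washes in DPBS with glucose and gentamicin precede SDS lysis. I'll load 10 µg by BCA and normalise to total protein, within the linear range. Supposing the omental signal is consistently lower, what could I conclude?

I'm dividing by everything that stains as protein, and such totals mislead when outside material contributes. Iron assays can overstate yields of bacterial magnetic particles, probably because unbroken cells come along too. With adipocytes, the usual stowaway is BSA from the digestion, which survives washing, depresses normalised signals and can give a false band near GLUT4.

That requires BSA to have been added, however. Going through my ingredients, I find none at any stage, so there is none to carry over.

I'll run the blots as planned. A consistently lower signal would support the conclusion that these donors' omental adipocytes contain less GLUT4 per unit of cell protein.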